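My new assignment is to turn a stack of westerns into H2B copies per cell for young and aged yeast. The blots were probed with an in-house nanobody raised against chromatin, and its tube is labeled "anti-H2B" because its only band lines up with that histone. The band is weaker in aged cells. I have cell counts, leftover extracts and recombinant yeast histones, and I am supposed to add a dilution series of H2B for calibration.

A quick calculation could put an H2B copy number on a signal that also depends on H2A. The label rests on band position alone, and neighboring histones can apparently reunite on a membrane after SDS is gone. If the nanobody needs the dimer, pure H2B will give no usable curve, and the weaker band could reflect loss of either partner. I need the target settled first.

1. I will use a 15-well gel with ladder in lane 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, so that spillover cannot unite partners. H2A plus H2B goes in 8, H3 plus H4 in 9, and all four in 10. Lanes 13–15 get ladder, extract and all four. Spare wells get sample buffer.

2. I will use preassembled complexes if we have them, or else equimolar mixes. Each histone starts at 0.5–1 µg, the same alone as in company, adjusted to match the staining in a reactive extract load.

3. Gel and transfer conditions stay as they were, to preserve any overlap. After Ponceau staining I will cut through lane 13, probe lanes 1–12, and give the rest only detection reagents.

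4. The key comparison is each mixture against its ingredients. A positive single histone is sufficient for binding, whereas a positive pair with blank singles indicates a partner requirement. If only the full mixture works, I will drop each histone in turn.

5. To confirm, I will overlay separately blotted partners with the complementary histone or buffer, wash, and probe. Only the complemented strips should develop.

6. I will also coat ELISA wells with singles, dimers, tetramers and nucleosomes, serially diluted from about 10 µg/mL. An irrelevant nanobody checks stickiness, and conventional antibodies show that silent subunits are present. Modifications, variants and other proteins move up my list if complexes fail too.

Such behavior is known from a single nanobody, so H2B may well suffice, and then I can calibrate as planned. Otherwise, if the dimer is required, I will measure H2B with an antibody validated on the isolated protein. I would relabel ours as partner-dependent, without claiming that it touches both chains, since one might simply fold the other.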